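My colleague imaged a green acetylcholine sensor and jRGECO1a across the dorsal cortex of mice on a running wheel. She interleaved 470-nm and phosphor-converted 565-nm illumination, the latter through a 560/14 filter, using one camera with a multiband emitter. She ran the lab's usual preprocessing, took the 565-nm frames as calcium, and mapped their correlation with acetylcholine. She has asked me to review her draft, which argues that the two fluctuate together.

The conclusion depends on the calcium frames containing only red fluorescence, and she has not tested that. Her yellow LED has a secondary peak around 425 nm, and a 560/14 label does not guarantee blocking there. Escaping violet would excite the acetylcholine sensor, whose emission reaches the same camera. This would dilute calcium ΔF/F and add shared sensor and blood-related fluctuations, potentially inflating the very correlation she reports.

My main request is that she add a 450-nm longpass to that LED and image a mouse expressing only the green sensor before and after. The effect's size cannot be assumed. If brightness falls further than passband loss explains, she should repeat the affected recordings.

With clean calcium frames, she can address the opposite direction, where several percent of the red signal may appear under blue light. She should calibrate that fraction, C, with purified red protein and a blank at her settings. Unless it is negligible beside the green signal, she should subtract C × F565 from F470 before normalizing. She must not adjust C to abolish the correlation, because acetylcholine and calcium really do covary.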